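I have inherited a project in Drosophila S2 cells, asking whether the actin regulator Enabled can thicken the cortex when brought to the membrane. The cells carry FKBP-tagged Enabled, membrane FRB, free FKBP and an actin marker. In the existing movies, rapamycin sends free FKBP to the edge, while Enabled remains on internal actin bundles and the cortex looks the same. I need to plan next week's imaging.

I cannot judge Enabled at a place it never reached. Free FKBP clears the drug and anchor of blame, so I suspect that actin is holding the fusion. I need to dismantle the filaments, catch the released protein and let actin return.

After a baseline, I will give 500 nM latrunculin A together with 1 µM rapamycin and take a frame every minute. I will budget 15–20 minutes, but my cue is the appearance of small actin nodes with Enabled at the membrane. Then I will rinse three times in three minutes with culture-temperature medium containing 1 µM rapamycin, leave the last rinse on and resume imaging at once to catch early regrowth.

I will measure both Enabled and actin in the outer 1 µm and the cytoplasm, separately and as ratios. A sister dish gets the pulse and rinses without rapamycin.

These conditions rest on limited work with one formin, DAAM1, so I must pilot doses and timing in fly cells. If Enabled stays put after the bundles dissolve, something else may hold it.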